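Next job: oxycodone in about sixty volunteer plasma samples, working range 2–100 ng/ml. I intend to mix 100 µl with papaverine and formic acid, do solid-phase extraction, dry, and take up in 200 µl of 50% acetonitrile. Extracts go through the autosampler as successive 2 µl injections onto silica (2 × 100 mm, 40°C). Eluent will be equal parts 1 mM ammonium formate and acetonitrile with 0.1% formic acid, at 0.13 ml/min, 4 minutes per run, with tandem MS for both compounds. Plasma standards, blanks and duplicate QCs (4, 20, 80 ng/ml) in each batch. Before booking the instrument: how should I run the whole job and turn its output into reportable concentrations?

At full recovery, each injection contains 2–100 pg of oxycodone, so saturation is unlikely. Carryover would need to reach 0.4% after the top standard to equal 20% of the lowest. A washed injector typically leaves roughly 0.1% or less, equivalent to 0.1 ng/ml, and papaverine carryover is similarly negligible.

Late elution could also contaminate subsequent runs. The column void is roughly 0.22 ml, or 1.7 minutes, so four minutes accommodates retention factors up to about 1.3. Acidic, half-aqueous eluent should retain these bases only modestly, which one longer initial run can confirm.

The job can proceed as planned. Equilibrate, then run blank plasma, an internal-standard-only blank, six to eight standards spanning 2–100 ng/ml, another blank, and the samples with QCs interspersed, all identically extracted. About 80 injections need 5–6 hours and 45 ml of eluent.

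Fit oxycodone/papaverine area ratios against plasma concentration, typically with 1/x² weighting, and read samples directly, without correcting for the twofold dilution. Require 75% of standards within ±15% (±20% at 2 ng/ml), four of six QCs within ±15% including one per level, and blanks below 20% of the lowest standard. Report lower results as below 2 ng/ml, and re-extract those above 100 after dilution with blank plasma, applying that factor.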